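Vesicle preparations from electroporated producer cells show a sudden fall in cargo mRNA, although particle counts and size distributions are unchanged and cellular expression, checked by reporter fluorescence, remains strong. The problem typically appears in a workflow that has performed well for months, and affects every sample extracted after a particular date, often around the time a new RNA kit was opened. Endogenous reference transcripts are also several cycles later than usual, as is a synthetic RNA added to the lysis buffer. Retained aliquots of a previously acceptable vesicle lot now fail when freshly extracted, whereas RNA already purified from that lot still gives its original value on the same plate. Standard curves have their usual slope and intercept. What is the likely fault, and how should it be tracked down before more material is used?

The likely fault is poor RNA recovery with the new kit. The spike enters at lysis, so its delay places the problem after vesicle production, while the normal results from stored RNA and standards largely clear the assay. The vesicles are probably fine.

The first suspect is a wash concentrate with ethanol omitted or added incorrectly, which strips RNA from the column. Wrong alcohol strength or volume at the binding step has a similar effect. Prepare unopened buffers with fresh ethanol rather than trying to correct a doubtful bottle. Next comes carryover of guanidine or ethanol, which inhibits reverse transcription and calls for an extra wash and a dry spin in a clean collection tube. Less likely are defective columns or RNase in a new reagent, both requiring replacement. Check also whether the instructions changed or the usual carrier was left out.

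These can be separated in a day without using vesicles. Extract the synthetic RNA from lysis buffer in duplicate, using the suspect kit as it stands, the same columns with freshly prepared solutions, and a different kit lot. Assay an equivalent amount of unextracted spike as the full recovery reference. Rescue by fresh solutions implicates the opened reagents, whereas rescue only by the other lot implicates manufacture.

On the same plate, test a failed eluate neat and diluted tenfold before reverse transcription. A delay of about 3.3 cycles indicates true loss, while a much smaller shift indicates inhibition. If the signal is too weak to dilute, add good RNA to the eluate and to water and compare them.

If no other lot is available, TRIzol LS with glycogen provides an independent method. Confirm the fix on one retained aliquot before resuming, then extract the affected lots again. Inhibited eluates may be rescued by cleanup, but results from large losses should not be corrected using the spike.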